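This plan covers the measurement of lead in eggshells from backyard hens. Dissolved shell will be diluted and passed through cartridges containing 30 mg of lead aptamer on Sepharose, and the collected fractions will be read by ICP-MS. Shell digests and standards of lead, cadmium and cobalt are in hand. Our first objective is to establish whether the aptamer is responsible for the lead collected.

Eluted lead comes both from folded aptamer and from nonspecific sites, which collect divalent metals freely in weak buffer. Recovery alone therefore exaggerates recognition. To suppress those sites, we will condition and load at 4 °C in 5 mM MgCl₂, pH 6.0, followed by a 5 mL wash with that cold solution. A poly-T cartridge will receive identical treatment. With standards, we expect about four fifths of the lead back from the aptamer, a tenth from poly-T, and little cadmium or cobalt. Shell calcium could alter this, so we will repeat the check in spiked digest.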